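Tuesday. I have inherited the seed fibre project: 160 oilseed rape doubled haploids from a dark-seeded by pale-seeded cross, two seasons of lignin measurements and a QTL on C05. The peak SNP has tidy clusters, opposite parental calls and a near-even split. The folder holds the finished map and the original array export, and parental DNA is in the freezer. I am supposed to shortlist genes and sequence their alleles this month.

Sequencing alleles assumes that each parent has a C05 copy. Does the SNP tell me that? No, because if A sequence has replaced the segment, the probe could read the homoeologue and still segregate 1:1. The probes that went silent would have been filtered from the map, so the original export matters most.

First, I will sort that export by physical position and look for consecutive no-calls in one parent and the same eighty or so lines. A couple of working SNPs inside such a run would not reassure me. I will score the run as present or absent and compare lignin between the classes.

Second, I want positive evidence, since a blank C-specific PCR could just be a bad reaction. I will place primers in sequence common to A and C, around bases that differ, and Sanger sequence both parents. Mixed peaks at those bases mean both copies, while A alone suggests C is gone.

Third, I will get about tenfold long-read coverage of the suspect parent and map it to a contiguous assembly, preferably the other parent's, without secondary alignments. Regional depth over chromosome mean should be near zero for C and two for A after replacement, or zero and one after plain deletion.

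Fourth, for a replacement, I will split border-crossing reads into 15-mers, drop those common to both subgenomes and see where the rest change identity. Both junctions need PCR and sequencing. One can become our routine assay once validated on known heterozygotes.

Fifth, I will list everything lost, doubled or interrupted, searching the sequence for unannotated homoeologues. I must compare sequence and expression copy by copy, as the total could even rise. Causality will still need functional tests.

I should stay open-minded, because the probe explanation is inferred and I cannot say how common this is. If the neighbours call and both depths are normal, I will simply compare alleles.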